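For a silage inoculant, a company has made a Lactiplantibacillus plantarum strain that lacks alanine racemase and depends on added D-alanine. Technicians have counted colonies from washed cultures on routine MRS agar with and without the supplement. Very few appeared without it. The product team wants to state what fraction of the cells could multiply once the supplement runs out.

Expected colonies equal cells plated × escape frequency × escapee survival. Dividing colonies by cells therefore gives the escape frequency only if escapees survive plating. Because D-alanine builds the wall, cells making barely enough may burst uncounted.

It follows that the same cultures should also go on osmoprotective agar. Try MRS with 100 g/L sucrose and 5 mM magnesium sulfate, checking that supplemented cells grow well. Confirm colonies on their original medium, divide by its viable count, and report the larger frequency. Roughly tenfold gaps occur in E. coli, but this species needs its own measurement.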